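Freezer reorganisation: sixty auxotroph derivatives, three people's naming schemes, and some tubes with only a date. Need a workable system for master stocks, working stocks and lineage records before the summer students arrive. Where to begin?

Begin with an inventory, before moving, relabelling or discarding anything. Photograph each box and record every tube's position, exact label and likely owner, working on dry ice. Then sit down with the three namers and their notebooks, since their memories are the part you can't recover later.

I would set it up like this:

- Give each strain a permanent, meaningless number, such as AX001. Keep genotypes out of the name, because they get corrected, and never reuse a number.
- Keep one shared spreadsheet with the ID, old names, parent ID, modification, genotype, supplement and concentration, markers, maker, notebook reference, verification date and location. The parent column gives you the lineage, and any new modification or suppressor isolate gets a new ID.
- Make two master vials from a verified colony, grown in supplemented medium and frozen at -80°C in 15 to 20% glycerol. Store them in separate freezers, with access limited to one or two people.
- Make two or three working vials from the same culture, in a differently coloured box. Students scrape these without thawing, and replacements always come from a master, which limits accumulated mutations.
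- Use printed cryogenic labels showing the ID, lot and date, and write the ID on the cap too.

Verify each strain by streaking with and without its supplement, then use PCR to distinguish strains with the same requirement. Batches of ten or twelve are manageable. If time is short, do the students' strains and the irreplaceable ones first.

Put the date-only tubes in a quarantine box and match them against notebooks. Sequence any that might be unique and valuable, and autoclave the rest after an agreed deadline. Keep the originals of identified strains until the new stocks have passed a test revival.

Finally, tape a one-page guide to the freezer door, including the rule that nothing goes in without a spreadsheet entry.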